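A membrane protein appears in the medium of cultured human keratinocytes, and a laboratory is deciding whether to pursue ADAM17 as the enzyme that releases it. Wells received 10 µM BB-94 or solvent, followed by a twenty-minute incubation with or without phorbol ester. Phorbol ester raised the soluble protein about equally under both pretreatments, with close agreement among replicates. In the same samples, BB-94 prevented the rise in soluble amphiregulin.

Most people would first compare release with and without the drug, and we can derive when that is adequate. Let ADAM17 release protein at rate a, and let other routes release it at rate b. After time t, the medium holds (a + b)t. If the drug blocks a fraction f of the ADAM17 route and nothing else, the medium holds [(1 − f)a + b]t. The fractional reduction is therefore f × a ÷ (a + b).

A small reduction implies a small ADAM17 share only if f is near one. Over days of unstimulated shedding, that cannot be assumed even with daily redosing, so stable knockdown has to decide.

Here the protein was collected during twenty minutes of phorbol stimulation, when BB-94 inhibits ADAM17 effectively. Amphiregulin confirms that the compound was active during that same burst. Taking f as near one is reasonable.

Subtract the unstimulated values, calculate 1 − (drug ÷ solvent), and attach a confidence interval. A narrow interval around zero makes ADAM17 an unlikely source of this burst, and the laboratory can turn to other routes.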